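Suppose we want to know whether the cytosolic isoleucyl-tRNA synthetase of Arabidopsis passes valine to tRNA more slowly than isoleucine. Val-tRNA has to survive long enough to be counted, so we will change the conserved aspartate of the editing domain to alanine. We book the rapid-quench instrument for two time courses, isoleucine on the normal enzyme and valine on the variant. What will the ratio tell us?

You have changed both the amino acid and the protein, and either could move that ratio. In the yeast cytosolic enzyme, this substitution slows steady-state isoleucine charging three- to fourfold. In a bacterial enzyme of the eukaryotic type, it also slows transfer itself about 3.5-fold. If our plant protein behaves that way, you would credit it with rejecting valine when the mutation was responsible.

Does it? We have to look, and turnover won't tell us, because a different step can set that pace.

So add a third curve, isoleucine on the variant. Preform the adenylate, mix excess enzyme with labelled tRNA, quench, and fit one exponential. Run the normal enzyme alongside, using the same tRNA batch. Then double the variant's concentration, and keep going up until the rate levels off. If the proteins agree, keep your sampling times. If the variant is, say, three times slower, try sampling for three times as long.

Now run valine. The number we will report is the variant's valine rate divided by its own isoleucine rate, and from that we will infer the normal enzyme's preference.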